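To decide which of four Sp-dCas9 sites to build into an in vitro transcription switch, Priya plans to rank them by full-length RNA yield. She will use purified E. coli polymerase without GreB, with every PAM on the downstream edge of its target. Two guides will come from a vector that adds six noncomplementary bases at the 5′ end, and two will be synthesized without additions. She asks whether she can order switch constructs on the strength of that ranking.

Her ranking could reject a good site because of its guide. Polymerase arrives PAM-distally here, where a six-base unpaired tail weakens blocking, even though the PAM-proximal block holds. She should make all four guides without padding. To tighten the winner, she should prefix its guide with the reverse complement of the first six or seven bases. That repeat, thought to bridge the DNA bubble, reduces read-through from around 40% to 10% without GreB. Since both effects are known from one target only, she should rank the clean guides, test the repeat on the best, and then order constructs.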